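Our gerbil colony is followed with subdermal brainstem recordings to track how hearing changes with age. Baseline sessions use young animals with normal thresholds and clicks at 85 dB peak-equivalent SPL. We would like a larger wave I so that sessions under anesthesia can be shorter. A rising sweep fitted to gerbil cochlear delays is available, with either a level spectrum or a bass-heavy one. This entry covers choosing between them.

1. Begin with the level spectrum. Loud bass also stimulates the cochlear base, and a sweep probably splits that stimulation from the base's high-frequency input, weakening its response. Extra bass increases the loss without improving the proportional apical gain. Wave I suffers most, but later waves also benefit less.
2. Give each sweep a click of identical energy and magnitude spectrum, so that only timing differs.
3. Record both in quiet and under spectrally matched highpass noise, with octave-spaced cutoffs spanning gerbil hearing. Include the sweeps, because shifted click traces cannot show shrinkage.
4. Subtract recordings at adjacent cutoffs to isolate each cochlear region.
5. Align sweep and click within each band, then integrate the rectified wave in a window suited to gerbil latencies. This separates size from delay.
6. Calculate 100 × (sweep − click)/click, resampling animals for intervals. Negative basal values mean that something opposes synchronization.
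7. Adopt a sweep only if unmasked wave I grows and the bands explain the change. These expectations come from limited human evidence, so confirm them in gerbils and again in animals with hearing loss.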